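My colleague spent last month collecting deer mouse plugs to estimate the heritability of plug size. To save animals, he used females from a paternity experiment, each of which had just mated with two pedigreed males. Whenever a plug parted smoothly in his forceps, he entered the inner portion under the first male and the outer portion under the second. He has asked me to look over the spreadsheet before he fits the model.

Those entries should become missing values, with the exclusions counted and the raw weights preserved. Smooth separation does not establish ownership. In bank voles, the inner portion can contain both males' secretions, which inflates the first male's figure and shrinks the second's equally. The frequency in deer mice is uncertain, and he would need isotope labelling to check it.

He should fit the model to plugs from single matings, collected after a week or more of rest, or to seminal vesicle masses validated against such plugs in his stock.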